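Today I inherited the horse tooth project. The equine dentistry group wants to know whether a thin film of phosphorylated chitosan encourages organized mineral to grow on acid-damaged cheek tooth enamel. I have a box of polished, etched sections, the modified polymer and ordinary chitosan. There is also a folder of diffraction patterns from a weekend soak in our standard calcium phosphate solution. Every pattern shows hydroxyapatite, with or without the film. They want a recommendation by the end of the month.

Hydroxyapatite gives diffraction peaks whether it grew in register with the tooth or landed there in a heap. In a strongly supersaturated bath, heaps can form on any specimen, probably by spontaneous precipitation, and swamp whatever a film is doing. So this folder cannot tell me whether the polymer works, and a little fluoride would not guarantee a better test.

The decision that matters most is the bath. I will use artificial saliva for roughly six days, with its recipe in my notebook and our standard solution running alongside.

Before spending any sections, I will leave both liquids alone at 37 °C for the 24 hours they would sit between changes. I will watch for sediment and read extinction at 405 nm, frequently at first. An increase suggests bulk precipitation, and a decline afterward may mean the particles are crystallizing. If the saliva does this, I will bring down its calcium, phosphate or pH and repeat. I cannot assume a twofold dilution is enough.

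Then I need a pilot including bare sections and ordinary chitosan. I want conditions where those two pick up hardly anything. Everything gets fresh liquid each morning, and sections come out on the third and sixth days. However fast the cuvette changes, it says little about how long a tooth needs.

I will break the sections and look for parallel crystals running unbroken out of the enamel. After that I will measure nanoindentation hardness and work out (treated − etched)/(sound − etched), where zero means no repair and one means full recovery.

If all groups are messy, I go back to the bath. If only the modified film has a thin, orderly layer, I wait longer. I am borrowing from in vitro experience with a single family of peptides, and the mechanism is inferred, so my two-bath comparison has to show whether this holds for chitosan.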